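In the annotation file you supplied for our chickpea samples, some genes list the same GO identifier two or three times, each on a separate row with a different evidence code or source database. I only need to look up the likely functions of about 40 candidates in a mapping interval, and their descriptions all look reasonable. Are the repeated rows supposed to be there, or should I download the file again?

Yes, the repeated rows are supposed to be there, and you don't need to download the file again. Each row records one piece of support for a gene's annotation, so the same GO identifier appears again when it comes from another database or type of evidence.

For your 40 candidates, make a copy and remove duplicates using the gene and GO identifier columns, keeping the original for reference. Experimental codes such as IDA or IMP carry the most weight, but most chickpea annotations will be computational, usually IEA, and are fine for shortlisting. Several rows don't necessarily mean stronger evidence, because databases often draw on the same information.

Keep any poorly annotated genes in the interval on your list, since a missing description doesn't rule them out. For your favourites, reading about the closest Medicago or Arabidopsis orthologue will usually tell you more than the GO terms alone.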